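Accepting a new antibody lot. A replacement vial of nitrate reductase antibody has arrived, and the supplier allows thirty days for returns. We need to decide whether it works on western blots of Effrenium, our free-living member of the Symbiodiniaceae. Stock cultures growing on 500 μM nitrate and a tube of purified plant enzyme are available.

Most people would blot the stock culture. However, Symbiodiniaceae growing steadily on nitrate can give blank lanes with a good antibody.

1. Hold three growing cultures without nitrogen for four days, because the enzyme accumulates when starved cells meet nitrate again.
2. Take baselines, then supply 500 μM nitrate in the light without ammonium, since darkness and ammonium weaken induction.
3. Harvest at three and six hours and extract promptly, before the protein disappears.
4. Run the plant enzyme alongside to check the blot.

Effrenium may respond differently, so pilot these timings before rejecting the vial.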